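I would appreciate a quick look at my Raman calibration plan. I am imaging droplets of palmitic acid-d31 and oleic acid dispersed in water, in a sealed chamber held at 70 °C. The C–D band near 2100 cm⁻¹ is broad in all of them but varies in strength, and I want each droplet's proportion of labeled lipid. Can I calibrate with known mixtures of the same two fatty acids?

A C–D band arises from labeled chains, with its area tracking their amount and its shape their order. In palmitate-loaded cells, ordered droplets can defeat fatty acid standards and call for DPPC-d62/DOPC. At 70 °C, however, both your acids are molten, and your standards are the same liquid as your samples.

Go ahead. Measure known mixtures at 70 °C with unchanged settings, subtract background, and plot the C–D/C–H area ratio against the palmitic/oleic molar ratio. Read each droplet's ratio R from that curve. Its labeled mole fraction is R/(1 + R).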